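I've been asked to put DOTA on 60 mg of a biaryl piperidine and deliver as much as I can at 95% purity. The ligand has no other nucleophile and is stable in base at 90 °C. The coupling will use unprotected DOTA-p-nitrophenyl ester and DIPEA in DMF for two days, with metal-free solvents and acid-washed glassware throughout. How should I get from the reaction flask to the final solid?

Stray metal filling the chelator is the usual fear, but the solvents and glassware already cover that.

What I haven't settled is when a reaction counts as finished if one partner has several groups left unprotected. An exhausted starting material only tells me that it has become something else. Part of it may be the right molecule with removable additions, and purification makes that temporary difference a permanent loss.

For this coupling, the additions are known to be one, two or three p-nitrophenyl groups on the chelator. They are presumably esters, of uncertain origin. Cutting out only the product peak would cost me whatever fraction carries them.

Usefully, heat removes them, and my ligand can take it. When the piperidine is consumed, I'll extract the ions for amine + 386.18 and for three further steps of 121.02. If the heavier species are there, the flask gets 3 hours of stirring at 70 °C, base and all. I'll reanalyse, continuing with hourly checks if any remain and stopping at any degradation. Then I'll cool, evaporate, purify on C18 in water/acetonitrile with 0.1% TFA, and freeze-dry.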